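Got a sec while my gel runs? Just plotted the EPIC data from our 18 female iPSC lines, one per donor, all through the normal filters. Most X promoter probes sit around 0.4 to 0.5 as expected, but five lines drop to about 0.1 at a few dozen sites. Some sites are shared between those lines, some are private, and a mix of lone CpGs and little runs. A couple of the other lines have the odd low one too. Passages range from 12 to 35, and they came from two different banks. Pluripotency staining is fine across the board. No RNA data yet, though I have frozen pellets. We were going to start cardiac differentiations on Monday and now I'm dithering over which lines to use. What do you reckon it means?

My best bet is early erosion of X inactivation in those five. It's common in female iPSCs: XIST is lost and patches of the inactive X demethylate, while pluripotency staining stays normal. Runs across a promoter are the convincing evidence. Lone CpGs could be donor variants under the probe, and some low promoters may be normal variable escape, which could also explain the odd dips in other lines.

Today, check the low probes against gnomAD or donor genotypes, since SNP masks can miss X variants, and set aside known escapees. Then count low promoters per line and plot that against passage and bank.

Before Monday, run XIST qPCR on all 18 pellets. Low XIST plus demethylated runs makes erosion very likely. Normal XIST with only isolated dips favours donor differences, and those lines are fine to use. If it's ambiguous, compare an earlier passage or sequence across the sites.

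I'd start with the other 13, favouring low passage and good XIST, balanced across banks and study groups. Do that even if the qPCR isn't ready. Eroded lines can still make cardiomyocytes, but differentiation doesn't restore silencing, so X dosage could muddy comparisons. If you need those donors, thaw earlier vials and retest. Save a pellet on day zero too, as the cultures may have drifted since the array.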